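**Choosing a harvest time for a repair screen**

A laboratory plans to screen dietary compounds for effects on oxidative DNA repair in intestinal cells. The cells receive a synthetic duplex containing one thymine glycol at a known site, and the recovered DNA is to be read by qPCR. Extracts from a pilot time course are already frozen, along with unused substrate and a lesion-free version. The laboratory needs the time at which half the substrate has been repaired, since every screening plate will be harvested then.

Finding that time requires unrepaired DNA to amplify poorly. Taq sometimes copies through thymine glycol, so a primer stopping well short makes repair seem further advanced. Extend the primer one nucleotide past the lesion, with its penultimate base, an A, opposite the damage. Use non-proofreading Taq. Expect damaged DNA to lag by roughly five to six cycles, which proofreading would shrink to about one. Because support comes from one sequence context, first compare primers ending at −1 through +2 (the lesion is 0) on pure damaged and undamaged templates.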